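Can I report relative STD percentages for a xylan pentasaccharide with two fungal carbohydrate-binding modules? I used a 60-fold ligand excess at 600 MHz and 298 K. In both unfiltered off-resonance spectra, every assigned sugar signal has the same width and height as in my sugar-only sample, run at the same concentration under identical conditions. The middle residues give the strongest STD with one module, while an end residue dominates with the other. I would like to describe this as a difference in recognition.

Your sugar signals keep their free-ligand widths and heights with both proteins, which settles the matter. Percentage maps mislead when binding selectively broadens a contact residue until its STD disappears, leaving a sharp neighbor to claim 100%. That calls for a qualitative reading, but none of your lines is affected.

Go ahead and calculate (I_off − I_on)/I_off for each proton, normalize to the strongest within each dataset, and compare the maps. Initial build-up slopes will reduce longitudinal relaxation bias. The middle-versus-end pattern can reasonably be reported as a difference in binding epitope.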